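What else can raise the number you are about to record? In brain scans, freer water movement is taken to indicate damaged white matter. People with enlarged fluid cavities may score high partly because fluid intrudes into the sampled image, so analysts should check how much of an association survives allowing for cavity size.

In hearing tests, "rising" answers are meant to track a tone's direction, but high tones attract them even when falling. A better test has listeners pick the odd one among glides spanning identical pitches. Both measures can credit a bystander trait to the property under study.

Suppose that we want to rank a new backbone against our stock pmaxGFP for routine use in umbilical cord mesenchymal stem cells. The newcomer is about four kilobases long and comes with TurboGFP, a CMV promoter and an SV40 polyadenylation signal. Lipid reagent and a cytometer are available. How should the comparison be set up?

Percent positive has a bystander too, since stronger signals clear a detection limit more often. Reporter brightness takes the place of cavity size or pitch height, and would tilt our ranking against the newcomer. As with the tones, we can match it by design.

Treat related GFPs as different reporters. TurboGFP gives lower intensity and fewer positives than pmaxGFP's protein in the same backbone, with aggregation a possible explanation.

1. Clone the newcomer's reporter and start context into the kit backbone.
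2. Transfect equimolar newcomer (A), recloned control (B) and pmaxGFP (C), gating on a nonfluorescent plasmid.
3. Repeat on separate days, calculating within-day ratios of percentage and intensity.
4. Report B/C as the reporter effect, and rank the backbones by A/B.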